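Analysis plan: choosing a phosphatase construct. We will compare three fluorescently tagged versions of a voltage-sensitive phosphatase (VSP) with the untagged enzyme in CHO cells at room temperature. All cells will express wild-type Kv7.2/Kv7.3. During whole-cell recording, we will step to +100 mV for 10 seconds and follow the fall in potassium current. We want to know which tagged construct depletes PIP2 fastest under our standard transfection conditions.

Rank the constructs directly by how quickly the current decays. For each cell, measure the time from the peak until half the peak current is lost. Summarize these times by construct, compare each tagged version with the untagged enzyme, and account for transfection day. Report the fraction lost at 10 seconds too, so that cells that never reach the halfway point are still represented.

Decay would need more careful interpretation if the channel differed between groups. In CHO cells, channels containing Kv7.2 A337T or A337G require more PIP2 than wild type, yet their current falls more slowly during depletion. Comparisons of channel mutants therefore need absolute current density with and without the PIP2-synthesizing enzyme PIP5K, alongside decay and recovery. A slow mutant that starts low and catches up has a greater requirement, with its affinity left unranked.

Here, every group has the same wild-type reporter, so its lipid requirement and response kinetics are common to all. No PIP5K groups are needed. We will select the tagged construct with the shortest half-decay time.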